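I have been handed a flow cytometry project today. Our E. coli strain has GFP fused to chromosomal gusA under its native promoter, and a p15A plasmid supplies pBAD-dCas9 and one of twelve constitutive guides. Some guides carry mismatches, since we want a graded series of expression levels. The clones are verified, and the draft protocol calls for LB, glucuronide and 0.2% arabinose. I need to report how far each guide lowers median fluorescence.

Each cell's brightness comes from how strongly gusA is switched on and how much transcription dCas9 then blocks. Arabinose touches both. At 0.2% it can hold gusA down by itself, probably through catabolite repression, so my graded series could collapse into one dim peak. A sugar-matched control would be dim too, and dividing by it would recover no resolution.

I will therefore leave arabinose out from the start. Leak from pBAD can supply enough dCas9 for roughly 100-fold repression.

First I will run no-guide cells with and without glucuronide, two perfectly matched guides with glucuronide, and GFP-free cells for autofluorescence. After subtracting that background, I will divide the induced no-guide median by each guide's median. If the control brightens strongly and the matched guides pull it near baseline, all twelve get measured that way.

I need this pilot because leak varies with strain, medium and copy number, and the evidence comes from enzyme assays. Only if the matched guides are weak will I try trace arabinose, keeping doses that leave the control fully bright.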